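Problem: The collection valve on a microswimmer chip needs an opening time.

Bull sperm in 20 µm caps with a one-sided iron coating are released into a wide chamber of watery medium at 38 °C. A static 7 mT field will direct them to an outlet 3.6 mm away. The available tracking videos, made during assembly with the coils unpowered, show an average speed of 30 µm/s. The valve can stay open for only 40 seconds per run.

The usual calculation divides distance by the recorded speed and centers the opening on 120 seconds, but this wrongly assumes that the field changes only direction. At 5–10 mT, capped sperm can move about 1.6–1.7 times faster with no change in beat frequency. Limiting the head's yaw, its side-to-side turning, probably alters the tail's waveform. The tail's reaction to restraint can be as important as the cap's drag.

Remedy: Begin with 1.6 times the recorded speed, or 48 µm/s. A straight trip then takes 75 seconds, so a valve open from 100 to 140 seconds could miss much of the batch. Use 55 to 95 seconds as a trial setting, then refine it.

1. Record three-second clips of each cap type at about 500 frames per second, at both zero field and 7 mT.
2. Find path speed, v, after averaging positions over roughly 0.1 seconds.
3. Read beat frequency, f, from flagellar bending, or from the spectral peak of the cap angle after removing its moving average.
4. Compare f and v/f between conditions. The field should mainly increase v/f, the advance per beat. If f differs between cap types, look at cavity shape, because a locked head tends to go with faster beating.
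5. Turn the coils on and off during a single track to confirm that the gain reverses. Watch empty caps for drift to rule out magnetic pulling.
6. Center the final opening on 3,600 µm divided by the rate of progress toward the outlet with the field on. Helical swimming makes this rate lower than path speed.

Cautions: A fixed-beat simulation cannot replace these checks, because it predicts a gain of only a few percent. Support for the multiplier is limited, and the waveform change has not been observed directly. Recalibrate for other species, caps or fields, thicker fluids, or narrow channels.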